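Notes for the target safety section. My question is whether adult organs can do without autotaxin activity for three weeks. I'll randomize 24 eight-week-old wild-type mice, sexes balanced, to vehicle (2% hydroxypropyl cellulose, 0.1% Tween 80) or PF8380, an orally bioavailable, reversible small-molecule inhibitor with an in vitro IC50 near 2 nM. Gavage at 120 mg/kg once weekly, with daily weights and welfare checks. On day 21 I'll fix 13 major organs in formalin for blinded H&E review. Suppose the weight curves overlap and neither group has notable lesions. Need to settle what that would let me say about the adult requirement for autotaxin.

Normal weights and histology bear on the requirement for autotaxin only to the extent that the enzyme was actually inhibited. PF8380 binds reversibly, so inhibition lasts only while enough free drug remains. As it clears, existing enzyme resumes work, newly secreted enzyme adds to it, and lysophosphatidic acid (LPA), which turns over in plasma within minutes, is quickly restored.

The question is therefore whether one dose can cover 168 hours. The large dose and 2 nM potency look reassuring, but protein binding raises the concentration needed in blood, and each doubling of dose buys only about one extra half-life. As a rough, generous estimate, suppose the peak is a hundred to a thousand times the concentration needed for strong inhibition. That allows seven to ten half-lives, so covering a week would require a half-life of about 17 to 24 hours. PF8380's half-life in rodents is on the order of one to a few hours. Even allowing for prolonged absorption from a suspension, inhibition would probably last about a day or less.

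The mice would thus receive three short pulses of inhibition, on days 0, 7 and 14, with largely normal activity for most of the study. Organs would be collected a week after the last dose, allowing transient injury to resolve as well. Clean results would be expected whether or not sustained loss of autotaxin is harmful.

The supportable statement is that three weekly doses of 120 mg/kg caused no detectable effect on weight or on day 21 histology in the organs examined. It would not show that adult organs can do without autotaxin for three weeks. That requires sustained exposure, probably dosing at least twice daily, with a pilot confirming suppression at trough. Plasma LPA, collected so as to prevent production in the tube, should be measured alongside drug levels, since diluting plasma in an activity assay can understate reversible inhibition. Inducible adult deletion of Enpp2 would provide an independent test.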